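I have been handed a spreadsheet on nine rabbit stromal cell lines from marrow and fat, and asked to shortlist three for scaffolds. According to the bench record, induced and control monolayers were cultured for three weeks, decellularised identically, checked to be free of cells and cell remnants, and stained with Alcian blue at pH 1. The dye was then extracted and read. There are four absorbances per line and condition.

The cells were removed before the dye went on. With intact monolayers I would hesitate over these numbers, because blue held within cells can make a poor cartilage producer read as high as a good one. These wells contained only what the cells had deposited, so the absorbances already measure the material I care about.

I will average the four readings, subtract each line's control and sort the differences. The top three go forward to the usual scaffold assessment, and I will report any gap smaller than the replicate scatter as a tie.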